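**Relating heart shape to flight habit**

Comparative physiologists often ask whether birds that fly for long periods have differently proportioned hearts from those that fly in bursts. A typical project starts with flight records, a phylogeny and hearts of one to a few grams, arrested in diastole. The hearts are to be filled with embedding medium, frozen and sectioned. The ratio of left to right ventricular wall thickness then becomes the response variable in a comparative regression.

The customary aim of restoring a lifelike volume endangers the denominator of this ratio. Even one stroke volume can tear the right wall during freezing, probably through expansion of the medium inside inflexible tissue. If thinner walls tear more readily, discarding them also biases the regression.

Instead, load each ventricle with half its predicted stroke volume, or 0.0875 × M^1.05 mL for a heart of M grams. A 3 g heart takes about 0.28 mL, whereas an end-diastolic estimate is around triple that. Remove any excess before freezing.

Support for this fraction is preliminary. Test spare hearts across the species and sizes involved, decreasing it if walls split and checking for leakage if cavities collapse. Adopt a single fraction, because unequal distension could imitate an effect of flight habit.

Freeze the hearts aligned and section transversely every 500 micrometres. In intact specimens, average ten measurements per free wall in each of the two most apical consecutive sections retaining the right atrioventricular valve. Enter the resulting ratios into the regression as standardized traits, which may differ from living proportions.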